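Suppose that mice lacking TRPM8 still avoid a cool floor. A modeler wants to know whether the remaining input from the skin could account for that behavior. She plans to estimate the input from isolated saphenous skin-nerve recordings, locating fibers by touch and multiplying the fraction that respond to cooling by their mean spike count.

Total input is the sum, over classes, of fiber number times spikes per fiber. An unsampled class enters that sum as zero. Touch searching can miss a mechanosensitive class firing about three times the ordinary count, so each omitted fiber costs three ordinary fibers' worth of spikes.

Cold must therefore serve as a search stimulus too: survey the same filaments by touch and with hovering ice at 33–35°C. If a cooler baseline hides the class, its strong response will vanish on retesting from 30°C. Keep prevalence from touch alone, tally ice separately, and complete this check before judging skin input insufficient.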